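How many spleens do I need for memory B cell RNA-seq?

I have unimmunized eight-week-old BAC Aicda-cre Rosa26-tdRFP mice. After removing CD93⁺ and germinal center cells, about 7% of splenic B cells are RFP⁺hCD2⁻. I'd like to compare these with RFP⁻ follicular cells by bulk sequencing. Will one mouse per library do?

You will probably need to pool, because that 7% may be largely naive. Cre can fire during B cell development, and those cells stay red after losing CD93.

Look at RFP in the T2 cells you discarded. Their labeled percentage divided by your 7% roughly gives the developmental share, provided labeling is stable and survival equal. A value near one means RFP barely selects memory. This varies between labs, so measure it in each mouse.

Sequence only the IgM⁻IgD⁻ part of your gate, ideally confirmed as IgG⁺ or IgA⁺, although this sacrifices genuine IgM memory.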